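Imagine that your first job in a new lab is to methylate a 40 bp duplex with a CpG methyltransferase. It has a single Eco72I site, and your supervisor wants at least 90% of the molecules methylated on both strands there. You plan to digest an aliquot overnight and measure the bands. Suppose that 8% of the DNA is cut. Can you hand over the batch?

You're tempted to say yes, since 92% survived. But think about what can survive. Give short duplexes 1.8 units of Eco72I per pmol for 16 hours at 37 °C, and unmethylated sites are cut completely, while fully methylated sites are barely touched. Sites with one methyl group, on either strand, are partly cut. Some of your unfinished molecules can therefore sit in the intact band.

So anneal four synthetic versions of your duplex: unmethylated, top-methylated, bottom-methylated and fully methylated. Digest them beside your sample under those conditions, and run a 20% polyacrylamide gel with 8 M urea. Make sure that the unmethylated control is completely cut. Then measure the fraction cut in the hemimethylated controls, which we call h. Expect something around a half, but that's too rough a figure to borrow.

If your sample's cut fraction is C, its incompletely methylated fraction lies between C and C/h. Should your controls give 0.5, your 8% means anything from 8% to 16%. Your limit was 10%, so you keep the batch and methylate it again.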